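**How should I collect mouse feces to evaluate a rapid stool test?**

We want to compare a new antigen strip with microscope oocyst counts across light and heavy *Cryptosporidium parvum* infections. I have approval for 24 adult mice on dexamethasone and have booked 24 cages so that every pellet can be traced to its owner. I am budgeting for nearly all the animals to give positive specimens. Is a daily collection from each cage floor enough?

**Best answer:** Change the booking to six cages of four. Living alone can blunt this infection, so you might get only about fourteen shedders, with much lower counts, where grouping should give twenty-two or so. You could run short of the heavy positives your comparison needs.

For traceable specimens, mark each mouse, stand it in a clean beaker for around ten minutes, take its pellets, and put it back. Sample everyone repeatedly, since cagemates can differ enormously. These expectations rest on thin evidence, so check your early slides for the range you need.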